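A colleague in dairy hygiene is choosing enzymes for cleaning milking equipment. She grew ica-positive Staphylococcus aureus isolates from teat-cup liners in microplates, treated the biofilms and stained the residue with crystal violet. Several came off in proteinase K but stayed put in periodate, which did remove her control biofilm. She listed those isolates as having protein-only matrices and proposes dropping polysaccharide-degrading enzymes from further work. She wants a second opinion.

She should try dispersin B before dropping anything. In S. epidermidis, biofilms that need the polysaccharide PNAG can withstand periodate, probably because the oxidized backbone remains uncut. S. aureus can make the same polymer, so her inference is unsafe too. A successful control cannot vouch for other isolates, and needing protein does not exclude needing PNAG.

She should expose washed wells to 20 µg/ml dispersin B for 30 minutes at 30°C, beside her existing treatments, matched buffers and known PNAG-dependent and PNAG-independent biofilms. Removal is 100 × (1 − treated/control) after blank subtraction, judged against replicate scatter. An anti-PNAG dot blot will check production, which ica carriage does not prove.

An isolate released by both enzymes has a mixed matrix. One released only by protease is PNAG-independent if its blot is negative, and otherwise has PNAG of unproven structural importance.

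Findings differ among labs even for S. epidermidis, and the problem may not affect her isolates. She can find out by looking for blot-positive biofilms that dispersin B removes and periodate spares.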